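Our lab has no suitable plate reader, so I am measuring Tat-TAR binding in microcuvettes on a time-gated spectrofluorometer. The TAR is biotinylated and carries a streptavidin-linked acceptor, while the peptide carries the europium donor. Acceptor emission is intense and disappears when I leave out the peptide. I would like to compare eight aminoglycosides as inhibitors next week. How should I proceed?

First check that the signal falls with bulge-deleted RNA, with arginine-substituted peptide, and with excess unlabeled wild-type partner, but survives unlabeled mutant competitors. Streptavidin on either Tat or TAR can produce intense, mostly nonspecific emission that hides inhibition, and omitting peptide cannot reveal this. If the checks fail, switch to FLAG-peptide, europium anti-FLAG and a short Cy5 hairpin, then repeat them. Expect less light, but a signal your aminoglycosides have a chance of displacing. Evidence across buffers and linkers is thin, so keep your present design if it passes.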